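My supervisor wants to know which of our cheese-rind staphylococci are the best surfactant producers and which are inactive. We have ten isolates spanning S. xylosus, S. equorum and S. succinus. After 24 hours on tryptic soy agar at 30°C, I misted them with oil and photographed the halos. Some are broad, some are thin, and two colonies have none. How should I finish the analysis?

Keep all ten in contention until you have tested the colonies themselves. A halo appears only where surfactant has travelled, so it can underrate a species whose product stays put. Low solubility is the likely reason, although that explanation is unconfirmed.

Prepare duplicate plates from at least three separate cultures per isolate, and use one plate for halos. From the other, scrape each colony into 500 µL of sterile water, vortex for 10 seconds and put 20 µL on smooth Parafilm. Record the drop's width after a minute. Run water and 1% SDS beside it, plus a known nonproducer's extract to reveal spreading from cells or medium. Express each width as (sample − water) / (SDS − water).

Give your supervisor two rankings, with drops representing recoverable activity and halos representing reach. Count differences within replicate error as ties, and repeat any isolate whose positions conflict. Label the two without halos inactive only if their extracts are negative too, bearing in mind that water can leave very hydrophobic peptides behind.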